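Separating mouse pups from their mothers and weaning them early is meant to model childhood adversity. On recovery gel, the pups are small and high in stress hormone. On moistened chow, they are close to normal, so the gel's poor nutrition possibly explains the difference. Generally, what you feed can inflate the apparent damage from what you do.

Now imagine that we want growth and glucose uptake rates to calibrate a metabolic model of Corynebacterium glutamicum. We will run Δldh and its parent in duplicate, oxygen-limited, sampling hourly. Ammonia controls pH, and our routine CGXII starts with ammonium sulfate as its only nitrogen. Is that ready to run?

Notice that we're pricing an intervention on one stripped-down diet, so any deficiency goes on the intervention's bill. The deletion is our separation, and our gel is CGXII with the urea left out. The mutant may well reach only about half the parent's biomass, and we'd build that into the model as the cost of losing NAD+ regeneration.

Yet with urea, its early growth and glucose uptake about match the parent's. Perhaps it needs the nitrogen, since less acid calls in less ammonia, or perhaps the CO2. So add vessels of both strains with 5 g/L filter-sterilised urea, hold oxygen supply constant, and compare before fitting any redox penalty. And when you nominate producers from these data, use product per biomass, then confirm in supplemented fed-batch, where that poor grower may come first.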